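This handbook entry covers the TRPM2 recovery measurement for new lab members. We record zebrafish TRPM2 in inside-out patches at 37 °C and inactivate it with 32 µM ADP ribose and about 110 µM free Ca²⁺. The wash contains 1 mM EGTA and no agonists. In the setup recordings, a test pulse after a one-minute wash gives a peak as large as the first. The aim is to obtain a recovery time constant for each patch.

1. Keep the EGTA wash. Its residual 1 nM Ca²⁺ matters when the inactivated state binds Ca²⁺ tightly enough to prevent recovery, as seems true of human TRPM2, which calls for 10 mM CDTA. Here the whole peak returns in EGTA, so a stronger chelator is unnecessary.

2. Add 10 µM dioctanoyl-PIP₂ and 200 µM AMP to each bath solution. The first maintains PIP₂, and the second suppresses endogenous TRPM4-like currents.

3. Record the initial peak and let the current decay fully, so that every run has a reference and the same starting point.

4. Switch rapidly to the wash. Make sure ADP ribose clears, because it slows recovery more than twofold.

5. Apply a few agonist pulses lasting 1–2 s, since longer ones cause fresh inactivation. Expect a time constant of roughly 5 s, and place most pulses early, with a final one near a minute.

6. Fit an exponential to normalized peaks against summed wash time, omitting time in agonist. Report the time constant, plateau and wash composition so that others can compare results.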